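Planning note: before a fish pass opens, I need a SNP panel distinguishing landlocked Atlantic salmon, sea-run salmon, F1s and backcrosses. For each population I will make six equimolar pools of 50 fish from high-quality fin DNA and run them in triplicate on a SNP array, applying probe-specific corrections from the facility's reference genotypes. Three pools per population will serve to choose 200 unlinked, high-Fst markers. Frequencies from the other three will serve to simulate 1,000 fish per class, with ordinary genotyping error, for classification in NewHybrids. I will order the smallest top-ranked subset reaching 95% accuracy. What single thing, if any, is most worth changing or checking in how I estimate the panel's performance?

Choosing markers and testing them on the same fish would inflate accuracy, but my separate pools prevent that. Each half has 150 fish per population, giving an allele-frequency standard error of at most about 0.03. Equimolar pooling of good DNA and triplicate arrays should keep random technical error modest. Picking the smallest subset that passes 95% adds slight optimism, and independent simulation of loci is reasonable if they are unlinked as specified.

What the two halves still share is the probes. If a probe exaggerates the difference between populations, it will do so in the selection pools and again in the evaluation pools. Ranking by Fst favours such probes, and the held-out fish will appear to confirm them. The facility's corrections handle ordinary imbalance between allele signals, but only as it occurs in its reference fish. They need not capture a flanking variant peculiar to my landlocked population, or signal from a duplicate locus that differs between populations. With the salmon's extensively duplicated genome, that is a realistic concern.

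Individual genotypes would expose many of these loci through displaced clusters, null alleles or excess heterozygotes. A pool gives only an average intensity, which my simulation turns into a clean Mendelian locus. Adding ordinary genotyping error does not represent that bias. Most markers will probably be sound, and I can only guess the fraction that are not, but the top of the ranking is where they would collect. A minimal panel has little margin, especially for separating backcrosses from F1s and pure fish.

The main remaining risk is therefore an optimistic accuracy estimate from probe bias shared by both sets of pools. Before fixing the order, I will genotype about 48 fish per population individually from the evaluation pools, drop candidates that do not behave as single loci, and rerun the simulation with those genotype-based frequencies to set the panel size.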